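A protein that vanishes when bacteria meet protease might seem certain to have been on their surface. Yet engineered proteins can make the envelope leak, exposing the interior to digestion. The customary anchored control may give no warning, possibly because it is harder to reach.

Ancient DNA can suffer similar overreach. Enzymes that clear uracil-containing debris from sequencing libraries also attack the uracils that authenticate old samples, although yields remain normal. Both procedures create an absence that is easily credited to the specimen.

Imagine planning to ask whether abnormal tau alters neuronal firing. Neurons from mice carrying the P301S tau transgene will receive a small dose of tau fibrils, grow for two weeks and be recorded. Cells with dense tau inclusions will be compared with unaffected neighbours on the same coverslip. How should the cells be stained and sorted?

"Unaffected" will also rest on an absence, and processing removes fragile evidence soonest. Customary detergent extraction leaves inclusions standing, like the anchored control, but can erase widespread early pathology, like the telltale uracils. Comparing two affected groups would understate any harm.

Not every laboratory sees this pattern, so check it. Fix seeded and unseeded cultures in 4% paraformaldehyde, then permeabilise and apply AT8, an antibody against phosphorylated tau. Where staining distinguishes them, forgo extraction and count diffuse or speckled cells as a separate, early class. Where both stain strongly, as sometimes with viral overexpression, score inclusions alone, using extraction or the probes MC1 or pFTAA. In both cases, test whether inclusion-free neighbours fire like unseeded P301S neurons.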